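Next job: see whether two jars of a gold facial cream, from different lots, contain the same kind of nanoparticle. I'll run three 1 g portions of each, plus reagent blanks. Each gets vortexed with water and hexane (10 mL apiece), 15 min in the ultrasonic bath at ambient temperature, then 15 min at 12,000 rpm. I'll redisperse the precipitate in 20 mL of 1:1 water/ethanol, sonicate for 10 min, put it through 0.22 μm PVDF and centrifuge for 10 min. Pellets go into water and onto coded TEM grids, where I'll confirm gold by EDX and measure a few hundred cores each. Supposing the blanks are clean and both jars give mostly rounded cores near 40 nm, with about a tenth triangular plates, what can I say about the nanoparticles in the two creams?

The extraction works by partitioning and density. Hexane takes up the oils and waxes, water takes the soluble ingredients, and gold, at about 19 g/cm³, pellets readily. The water/ethanol wash removes more residue, and the filter holds back coarse debris while its 220 nm pores pass dispersed particles of around 40 nm. TEM then shows the outlines of the dense cores, and EDX confirms that they are gold.

Could the preparation have made the shapes I see? It would have to dissolve gold, move a substantial amount of it around, or fracture the crystals. Water, ethanol and hexane don't etch gold, and I am adding no oxidant or reducing agent. A total of 25 minutes of ordinary sonication near room temperature is far too mild to be expected to reshape solid 40 nm cores. Pelleting can disturb coatings and cause clumping, but clumped cores generally keep recognisable outlines and can be measured individually. Nor would any of these steps turn rounded particles into flat triangular crystals, which acquire that form during growth. Both jars get identical treatment, too. The measured sizes and shapes can stand as those of the cores in the creams.

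With clean blanks and agreement among the three portions, I can say that both creams contain gold nanoparticles, and that the recovered populations match in core size and shape: mostly rounded particles near 40 nm, with about 10% triangular plates. A mixture like this is a common outcome of a single gold synthesis, so it is consistent with both lots using the same type of ingredient.

For the report, I'll give each jar's diameter distribution, the plate edge lengths separately, and the plate fraction per portion. Counting 300 cores gives a 95% margin of roughly 3 to 4 percentage points on that fraction. In core composition, size and shape, the two lots contain the same kind of nanoparticle.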